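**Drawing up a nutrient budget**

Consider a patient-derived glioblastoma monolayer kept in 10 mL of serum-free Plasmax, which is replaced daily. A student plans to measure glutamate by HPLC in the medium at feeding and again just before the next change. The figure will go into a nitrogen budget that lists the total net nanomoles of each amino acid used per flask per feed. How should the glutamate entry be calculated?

The sampling schedule depends on the quantity wanted. Established glioblastoma monolayers of this kind clear the medium's roughly 100 µM glutamate in about 3 hours, and probably go nearly without it for the remaining 21. A next-day sample then cannot reveal how quickly they took it up. Because laboratories differ in what they find, anyone who needs an uptake rate or a duration of exposure should first check their own culture over the early hours.

This budget, however, asks for a total per feed. That amount is the same whether the glutamate disappears in the first hour or the last, so the two planned samples are sufficient.

Incubate an identically coated flask of medium without cells alongside the culture, and sample both at the start and end. For each flask, multiply concentration in µM by volume in mL to obtain nanomoles. Then calculate:

Net glutamate used = (initial − final amount with cells) − (initial − final amount without cells).

The calculation holds even if the final sample contains essentially no glutamate. Collect the samples as planned and enter the result as nanomoles per flask per feed.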